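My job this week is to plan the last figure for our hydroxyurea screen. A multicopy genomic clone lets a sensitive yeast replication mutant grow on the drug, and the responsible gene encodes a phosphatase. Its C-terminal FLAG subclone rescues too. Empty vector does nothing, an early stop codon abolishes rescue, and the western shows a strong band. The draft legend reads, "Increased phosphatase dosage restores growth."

Those controls argue that a protein is needed, but they leave its form open. Should the genomic fragment end within the gene, the phosphatase would carry a tail translated from vector DNA. FLAG is also a tail. I could be looking at two mutant alleles that happen to agree.

I'll order reads across both junctions, locate the native start and stop, and note any residues lost or gained. Even a couple would count.

The panel we really lack is intact, untagged phosphatase, cloned from wild-type DNA with its own promoter and 3′ UTR in the same backbone. It belongs on the same hydroxyurea plates as the library clone, FLAG construct and empty vector. Similar rescue would justify the legend.

If it fails, I'll keep the candidate and compare a freshly rebuilt library allele with the complete protein bearing an unrelated tail, using matched flanks. Catalytic substitutions should then go into a construct that works and into the original clone, with protein levels checked.

For now, the legend will say that the FLAG-tagged construct is sufficient for rescue.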